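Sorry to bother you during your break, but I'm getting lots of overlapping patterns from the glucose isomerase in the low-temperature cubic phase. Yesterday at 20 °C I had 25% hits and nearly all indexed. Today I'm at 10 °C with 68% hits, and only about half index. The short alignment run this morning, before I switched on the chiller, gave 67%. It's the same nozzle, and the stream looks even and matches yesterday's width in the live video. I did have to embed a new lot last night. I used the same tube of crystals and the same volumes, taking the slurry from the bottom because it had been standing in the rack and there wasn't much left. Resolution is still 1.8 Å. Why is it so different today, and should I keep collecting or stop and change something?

Keep collecting. The crystals almost certainly settled in the tube, so drawing from the bottom gave you a lot about four times as concentrated. Cooling isn't the cause, since you had 67% before the chiller went on.

You're actually ahead, with about 34% of shots indexing against at most 25% yesterday. At 68% hits, random arrival predicts that just over half of hits are single crystals, which matches your indexing and is almost the maximum yield of singles per shot.

1. Turn on multi-lattice indexing (--multi in CrystFEL) to recover some of the overlaps. This can also be done afterwards, so save every hit.
2. Look at a few dozen unindexed frames. If many are clean single patterns, check peak finding and detector geometry.
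3. Watch CC1/2 and Rsplit with and without the multiples, and fall back on singles if they merge better. Compare unit cells before combining the 10 and 20 °C data, and keep them separate if temperature is your question.

I'd only dilute if you're likely to run out of crystals before finishing. In that case, mix the unloaded material 1:1 with blank cubic phase made with the same mother liquor. That should give about 43% hits and nearly as many singles per shot for twice as long.

Next time, gently resuspend the slurry just before pipetting.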